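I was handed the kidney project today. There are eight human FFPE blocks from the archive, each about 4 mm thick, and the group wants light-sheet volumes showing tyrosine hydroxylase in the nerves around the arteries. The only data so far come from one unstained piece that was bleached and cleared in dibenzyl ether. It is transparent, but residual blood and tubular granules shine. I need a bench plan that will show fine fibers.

The natural first move is to stain and then knock back the glow with copper sulfate, as I would on a slide. In a cleared block, though, that would suppress my nerve signal too, and I could end up with no better contrast. Copper probably affects the bound dye, though that is unproven, and I can't count on washing to undo it. So the copper has to come before any antibody. Will it wear off? The suppression persists through weeks of processing, so I gain nothing by waiting.

I'll work at room temperature on a gentle shaker unless a step needs otherwise. After dewaxing and rehydrating, I'll go up through graded tetrahydrofuran (THF), leave the blocks overnight in 2:1 dichloromethane:THF, and rehydrate again. Bleaching takes 20 hours in 28% hydrogen peroxide with 4% THF, in the dark at 4°C, followed by two PBS washes of an hour each.

Then comes the quench, which is three dark hours in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5. I'll wash in PBS for an hour, another hour, and overnight.

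If my pilot stains faintly, I'll add three hours in 10–30% formic acid and a wash, since hot retrieval buffers could wreck the blocks. Next I'll permeabilize, block, and label at 37°C, budgeting up to four weeks. To reach 1:200 without overloading the rim, I'll give four 1:800 doses at half-week intervals. Last, I'll wash, dehydrate in THF, delipidate in dichloromethane, and clear in dibenzyl ether.

Not every lab sees the same benefit, and the case for this order is only qualitative. I'll split one block into pretreated and untreated pieces, with no-primary controls, and image them identically. I want dimmer pigment and steady background-subtracted fiber intensity, measured separately at the surface and in the middle.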